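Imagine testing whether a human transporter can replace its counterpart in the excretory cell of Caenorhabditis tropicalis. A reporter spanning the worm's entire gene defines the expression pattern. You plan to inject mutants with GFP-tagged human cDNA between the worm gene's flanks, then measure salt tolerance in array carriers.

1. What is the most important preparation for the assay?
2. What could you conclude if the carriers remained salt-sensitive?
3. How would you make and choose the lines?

1. Check for GFP in the excretory cell itself, comparing lines made with and without the worm gene's introns. The original reporter contained those introns, so its pattern may not survive their removal.

2. Without that check, you could conclude little about the human protein, which might never have been made in the cell. In C. elegans, the flanks of glb-12 require native introns to drive somatic gonad expression from arrays, and separately injected introns meet that requirement. Applying this to a transporter in another species is an extrapolation, but an inexpensive one to test.

3. Amplify all the worm gene's introns as short PCR products. Inject the rescue construct as a linear PCR product at 25 ng/µL, with fragments at 2–6 ng/µL, starting at 2 ng/µL each if there are three. Prepare a second mix without fragments but with the same total DNA. Examine around ten animals from each of three lines per mix, and take only lines with excretory cell GFP into the salt assay.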